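A photochemist would expect a water-loving dye inside a neutral lipid vesicle to behave as it does in open water. Yet trapped pyranine releases its proton more slowly when lit, probably because it associates with the membrane.

Biochemists place similar trust in the beads that carry their receptors. The growth factor FGF1, however, can stick to streptavidin-agarose itself, for unknown reasons, making defective receptors look competent. Both experiments assume that a holder only holds.

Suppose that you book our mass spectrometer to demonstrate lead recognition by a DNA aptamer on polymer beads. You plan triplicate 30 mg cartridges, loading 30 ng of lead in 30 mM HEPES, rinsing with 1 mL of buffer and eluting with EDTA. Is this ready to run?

Your trace metal also faces abundant material whose weak contacts can add up to strong retention. Here that includes the DNA's charged backbone, so empty beads would be an incomplete control. Lead held there would elute with recognised lead and flatter the aptamer.

In dilute buffer, DNA sorbents tend to retain divalent metals whatever their sequence, so first find a medium that suppresses this. Try conditioning and loading in 5 mM MgCl₂ at pH 6.0, then washing with 5 mL, all at 4 °C. On Sepharose, expect about 80% lead recovery against 10% on control DNA. Your polymer may differ, so include a poly-T cartridge, add cadmium and cobalt, and send us every fraction. Proceed if the competitors wash out and poly-T retains little lead.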